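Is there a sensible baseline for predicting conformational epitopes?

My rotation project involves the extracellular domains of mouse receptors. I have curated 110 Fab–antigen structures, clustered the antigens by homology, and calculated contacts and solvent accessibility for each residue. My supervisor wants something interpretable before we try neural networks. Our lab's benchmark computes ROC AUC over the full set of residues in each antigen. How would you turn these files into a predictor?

Use spatially summed log-odds, and resist filtering the training data with that accessibility column. Your benchmark includes core residues, so much of the usable signal is the way surface composition differs from interior composition. An exposed-only background throws this away, and even a refitted exposure term leaves you short.

For each training split, build a table of log(frequency among epitope residues/frequency among all other residues), defining epitopes by a 4 Å contact cutoff. Include pseudocounts and give near-duplicate sequences less weight.

A residue's score is the total of those entries within Cα radius k, each multiplied by 1 − 0.8d/k at distance d. Try radii of 4–28 Å on the antibody-free biological assembly. You can then mix in the negated side-chain half-sphere neighbour count with a tuned weight, though it will probably buy just a hundredth of AUC.

Average the per-antigen AUCs within your clusters, and do not count other known epitopes as negatives. With receptors, check confident false positives for glycans or nearby membrane. Also tell your supervisor that some of the performance is simply surface recognition.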